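A hasty observer, seeing zebrafish muscle fibres turn red just after wounding, would conclude that red precursor cells had survived an attempt to kill them and fused in. More probably, the injured fibres absorbed protein released by the dying precursors. Colour can be acquired secondhand, without the event it is meant to record.

**Exercise**

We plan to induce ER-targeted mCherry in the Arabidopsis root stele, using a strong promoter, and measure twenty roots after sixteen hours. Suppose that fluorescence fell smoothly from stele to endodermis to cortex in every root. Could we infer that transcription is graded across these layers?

**Solution**

The argument assumes that each cell earned its own colour. Where a stable label can transfer, receivers are mistaken for sources. With the stele as the precursors and the outer layers as the fibres, a sharply bounded promoter could appear graded.

We could not infer it. ER-targeted mCherry constructs can also produce free mCherry, which spreads through plasmodesmata and gives just this slope. The fish artefact betrays itself by fading, but here the clue is location within the cell. Take thin, high-magnification sections through the outer layers' nuclei, with exposure adjusted for them. Clear ER signal, as in the stele, supports local expression. Signal filling nucleus and cytoplasm, and weakening with distance, points to protein that has moved.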